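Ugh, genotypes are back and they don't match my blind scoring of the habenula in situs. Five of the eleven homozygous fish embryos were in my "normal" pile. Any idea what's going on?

My best bet is incomplete penetrance or a graded phenotype that two piles can't capture, possibly softened by maternal product. Check where the siblings landed. If almost none were called abnormal, six of eleven suggests a real effect. If many were, you're probably scoring variation in stage or staining.

Next, rule out a mix-up. Check the photo and tube order, then regenotype those five with known controls. With a restriction assay, incomplete digestion can make hets look homozygous.

If the calls hold, reblind the images and measure left and right habenular areas separately, relative to head width. A mild defect will put those five at the edge of the sibling range. If they sit squarely within it, repeat on a second, tightly staged clutch and report the penetrance. If this was cxcr4b in zebrafish near 28 hpf, repeat at about 36 hpf, as the early paired patches are mainly pineal and can make mutants look normal.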